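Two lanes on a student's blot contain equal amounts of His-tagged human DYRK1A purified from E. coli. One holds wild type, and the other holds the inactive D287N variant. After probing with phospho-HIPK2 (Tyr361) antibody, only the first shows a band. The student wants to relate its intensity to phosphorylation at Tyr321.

Write the background-corrected signal per unit protein as S = A + B, where A comes from phospho-Tyr321 and B from other phosphotyrosines. Inactivation sets both to zero. The two lanes therefore establish A + B > 0, meaning tyrosine autophosphorylation, without establishing A > 0. Epitope similarity places no limit on B.

To remove A, express Y321F alongside. Specificity requires its band to vanish while general phosphotyrosine staining persists. With this antibody, the band remains. Because the mutation can alter activity, that remainder need not equal B, so subtraction cannot recover A. Assign Tyr321 by tandem mass spectrometry.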